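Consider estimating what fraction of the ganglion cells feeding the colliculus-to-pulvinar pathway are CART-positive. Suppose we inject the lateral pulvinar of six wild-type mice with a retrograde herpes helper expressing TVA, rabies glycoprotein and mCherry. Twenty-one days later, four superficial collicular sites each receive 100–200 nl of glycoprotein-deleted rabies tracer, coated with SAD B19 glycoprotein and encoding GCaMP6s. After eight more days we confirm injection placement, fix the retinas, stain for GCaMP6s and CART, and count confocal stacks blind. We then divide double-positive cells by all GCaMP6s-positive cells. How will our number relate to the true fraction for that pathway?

Let's draw the population we want: ganglion cells that synapse on collicular neurons projecting to the pulvinar. The helper gives those collicular neurons TVA and glycoprotein. For our denominator to match, rabies must enter only those neurons and then cross one synapse to the retina.

Now we check what restricts entry. TVA is the receptor for EnvA-coated virus, but our tracer is coated with SAD B19 glycoprotein, which needs no TVA and readily infects axon terminals. We are injecting it into the superficial colliculus, where roughly 85–90% of mouse ganglion cells terminate. They can take it up directly and express GCaMP6s whatever their postsynaptic partners are, because deleting the glycoprotein gene only prevents onward spread. Some true transsynaptic labelling may occur, but direct uptake will probably dominate, and the two look identical in the retina.

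Would taking a ratio cancel this? It cancels a labelling efficiency shared by all cell types, but here we have added a different population to both numerator and denominator. That is harmless only if the pathway has the same CART fraction as collicular input overall, which we cannot assume. Correct placement doesn't help.

Our number will therefore mostly reflect the CART-positive fraction of all ganglion cells projecting to the injected colliculus, weighted by rabies tropism. It will be too low if the pulvinar pathway favours CART cells and too high if it avoids them. To measure the pathway, we need EnvA-pseudotyped, glycoprotein-deleted rabies, with a no-helper control showing essentially no retinal labelling.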